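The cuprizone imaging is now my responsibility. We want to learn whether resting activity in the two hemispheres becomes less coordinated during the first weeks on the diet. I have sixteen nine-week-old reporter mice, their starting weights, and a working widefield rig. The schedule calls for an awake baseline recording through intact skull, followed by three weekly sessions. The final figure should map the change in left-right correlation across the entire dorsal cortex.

For that map, I need both members of each pixel pair visible at every visit. If defects hide a tenth of the field, I could lose up to a fifth of my pairs. That argues against cyanoacrylate and methacrylate, which tend to solidify with imperfections I cannot remove. NOA61 optical adhesive stays workable until UV curing, so I'll use it beneath glass.

I also need stable transparency. The gradual clouding that commonly follows urea/detergent treatment could masquerade as a diet effect, and EDTA buys no detectable improvement in the view of vessels. The skull stays untreated.

My sequence will be to mount the plate, pause ten minutes, spot adhesive centrally on dry bone, position the coverslip, and backfill around it. I must not touch the lamp until a magnified inspection shows no bubbles. With the mouse's eyes covered, I'll cure for the time established on a test drop, then cap and cement.

The evidence is slim and other laboratories' experience is uneven, so I'll score blocked area and vessel visibility each session, dropping hidden pixels along with their partners.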